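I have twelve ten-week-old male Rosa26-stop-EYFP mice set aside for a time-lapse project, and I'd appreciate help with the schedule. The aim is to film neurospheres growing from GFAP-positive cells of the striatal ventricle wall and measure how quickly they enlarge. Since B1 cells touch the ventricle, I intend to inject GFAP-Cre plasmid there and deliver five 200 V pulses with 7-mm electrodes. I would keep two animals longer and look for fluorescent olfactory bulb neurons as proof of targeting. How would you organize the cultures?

Change the way you deliver Cre before scheduling any cultures. In young adult males, electroporating this wall under those conditions essentially misses the sphere-forming lineage. The plasmid mainly labels quiescent cells at the ventricular surface, most of which lack B1 morphology. You would film transient fluorescent clusters of at most 5-10 cells beside a normal crop of unlabeled spheres.

Your targeting control would mislead you, because the electroporated population does make a few olfactory bulb neurons despite yielding no spheres. Nestin and CAG promoters fail too, as does waiting eight weeks before dissection. Passaging, FGF2 and LIF do not rescue the clusters.

Tamoxifen-induced GFAP-CreERT2 gives full-sized labeled spheres, so organize the work this way:

1. Cross hGFAP-CreERT2 mice with a Rosa26-stop-Tomato reporter, and raise males carrying both alleles to ten weeks.
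2. Give two gavages of tamoxifen in 9:1 corn oil:ethanol. Start from your approved dose for the line. A dose of 750 mg/kg works, but it is unusually high.
3. Wait seven days, then dissect and dissociate the ventricle wall.
4. Plate with 20 ng/ml EGF and start filming in brightfield and the red channel. Feed weekly with EGF and 2% B27.
5. Record full-sized spheres and small clusters separately, so that stalled colonies do not drag down your sphere growth curves.
6. Passage at two weeks to expose colonies that are only transient.

You will be labeling GFAP-positive cells throughout the niche, so describe the spheres as GFAP-lineage without claiming that their founders touched the ventricle. The fraction labeled is not established, so choose your imaging fields by where red cells actually appear.

Release the twelve EYFP males for another project, set up the CreERT2 cross now, and book the microscope to begin seven days after the offspring receive tamoxifen.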